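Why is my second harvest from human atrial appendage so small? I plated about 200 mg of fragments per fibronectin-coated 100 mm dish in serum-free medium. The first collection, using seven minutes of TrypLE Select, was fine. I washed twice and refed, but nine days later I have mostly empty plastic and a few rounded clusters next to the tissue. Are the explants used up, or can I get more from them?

They may still be productive. That pattern suggests cells are coming out and finding nothing to hold. Your TrypLE step probably removed the fibronectin, which extra washing cannot restore and serum-free medium may not resupply.

Try recoating now, and make it routine after every collection:

1. Rinse carefully so that the fragments stay put.
2. Cover the dish and tissue with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C.
3. Replace it with complete medium, and harvest when nearly confluent, typically in about a week.

Putting 10 µg/mL fibronectin directly into the feed is another option. Either way, look for cells flattening and migrating away from the fragments over the next few days. On an untreated dish, time-lapse showing cells leaving and re-entering the tissue would support the diagnosis.

I cannot promise full recovery, since the evidence is slight and some setups do fine without this. With your next few donors, split the tissue by mass across both options and plain refeeding. Compare viable cells per milligram and second-to-first harvest ratios.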